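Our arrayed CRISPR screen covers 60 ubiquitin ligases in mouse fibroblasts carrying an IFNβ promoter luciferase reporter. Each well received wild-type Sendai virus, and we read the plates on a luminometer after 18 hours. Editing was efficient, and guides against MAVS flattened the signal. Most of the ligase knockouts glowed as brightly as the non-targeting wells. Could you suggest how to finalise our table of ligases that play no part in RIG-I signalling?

Label those ligases as unresolved for now. Wild-type Sendai can leave interferon output intact when a partial contributor is missing, and your MAVS wells show only that you can detect a core defect. Rescreen with an established C- or V-deficient strain beside wild type, matching dose and time, and with transfected in vitro-transcribed double-stranded RNA. Since one reporter cannot separate the branches, also measure IL-6 for NF-κB, early non-α4 IFNα transcripts for IRF7, and IRF3 activation. Confirm new hits by rescue. This masking is known from one adaptor, so only rescreening will show how many you missed.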